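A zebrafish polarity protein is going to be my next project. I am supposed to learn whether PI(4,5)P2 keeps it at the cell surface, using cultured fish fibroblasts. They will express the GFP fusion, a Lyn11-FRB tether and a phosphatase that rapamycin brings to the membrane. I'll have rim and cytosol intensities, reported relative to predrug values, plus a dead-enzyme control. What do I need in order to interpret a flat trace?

I need cells without the tether. It lowers one protein's membrane localization in COS-7 cells, though fish cells need their own check. My dead-enzyme control shares it, and relative values erase baseline differences.

Before adding drug, I'll compare unnormalized 100 × rim/(rim + cytosol) with and without tether, at matched expression, total DNA and timing. If that score holds, well above free GFP's, a flat trace addresses short-term retention only. If it falls, I'll consider the trace inconclusive and compare constitutively active with inactive 5-phosphatase IV after 14 hours, tether omitted.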